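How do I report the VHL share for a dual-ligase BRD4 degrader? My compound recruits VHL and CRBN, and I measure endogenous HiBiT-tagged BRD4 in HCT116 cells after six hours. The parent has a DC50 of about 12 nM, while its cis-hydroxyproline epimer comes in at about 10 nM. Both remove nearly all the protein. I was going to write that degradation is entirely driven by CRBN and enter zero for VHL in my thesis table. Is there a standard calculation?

Entering zero could dismiss a ligase that does a large part of the work. It assumes that equal doses give equal concentrations inside the cell. Flipping the hydroxyproline stereocenter can increase exposure, allowing the epimer's CRBN arm to equal or outperform the whole parent. Write "unresolved" until you have done the following.

First, and most importantly, titrate the parent itself in wild-type, VHL-null and CRBN-null HCT116 cells. Use multiple clones, because one odd clone can inflate a shift. If you cannot get knockouts, preblock with 20 µM VH298 or pomalidomide and prove each block with a corresponding single-ligase degrader.

Second, test both compounds in the VHL-null cells. They now have only CRBN available and should coincide. An epimer that wins there has an advantage that also distorts your original comparison.

Third, run CRBN NanoBRET tracer competition on intact and lysed cells, with live readings on either side of six hours. Compute R = IC50(live)/IC50(lysed) for each molecule. If the lysed values agree and the epimer's R is smaller, more epimer is probably available inside. Little evidence exists on how general this is, so your pair could behave differently.

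Fourth, record the parent's kinetics and fit F(t) = 1 − Dmax × (1 − exp(−λt)) to the BRD4 fraction remaining. Find λmax, where λ levels off with dose, excluding hooked concentrations. When the two knockout values add up to the wild-type value, the CRBN-null value divided by that total approximates the VHL share. If deleting VHL alters neither speed nor DC50, enter "no detectable benefit."

Finally, confirm that the epimer fails in CRBN-null cells, an N-methyl glutarimide analog fails in VHL-null cells, and a doubly inactivated analog fails everywhere. Judge this by BRD4 levels, since bromodomain inhibition slows growth even without degradation.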